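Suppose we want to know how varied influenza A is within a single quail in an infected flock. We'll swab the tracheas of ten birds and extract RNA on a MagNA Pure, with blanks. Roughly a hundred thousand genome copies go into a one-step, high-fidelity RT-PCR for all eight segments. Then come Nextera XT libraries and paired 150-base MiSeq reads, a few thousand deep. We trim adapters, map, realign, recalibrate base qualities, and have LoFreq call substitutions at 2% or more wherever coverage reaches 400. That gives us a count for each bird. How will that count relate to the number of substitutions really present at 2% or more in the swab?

Let's put the 2% line on the board and see what could push a site across it.

We start with errors. Reverse transcriptase miscopies roughly one base in ten thousand, but to create a 2% variant, the same mistake must occupy one in fifty molecules. With a hundred thousand input genomes, even if only a few percent are copied, we have thousands of founders. One error in reverse transcription or the first PCR cycle then contributes under about 0.1%. High-fidelity amplification adds little at any one site. Good MiSeq bases have errors of roughly 0.1%, and LoFreq weighs base quality and filters strand bias. At a depth of 3,000, we need 60 matching variant reads against a background of a few. An awkward sequence context might yield an occasional false call, but errors are unlikely to dominate.

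Next we consider sampling. Those same thousands of founders preserve the swab's frequencies well. At 3,000 reads, a true 2% variant has a read-sampling standard deviation of about 0.25 percentage points, so only variants close to the line will slip in or out. At 400 reads we expect just eight supporting reads, so borderline calls are shakier, while a 5% variant is still usually found.

Finally, we cannot count what we don't cover. The primer-binding ends are uninformative, and the long polymerase segments often amplify less well. At this input and depth, that should cost us a modest part of the genome, which we can see directly in the coverage.

So we expect each bird's count to be close to the true number of substitutions at 2% or more in the adequately covered sequence, with some scatter near the threshold and a small shortfall from coverage gaps. We should count minor alleles against each bird's own consensus and report the callable length alongside.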